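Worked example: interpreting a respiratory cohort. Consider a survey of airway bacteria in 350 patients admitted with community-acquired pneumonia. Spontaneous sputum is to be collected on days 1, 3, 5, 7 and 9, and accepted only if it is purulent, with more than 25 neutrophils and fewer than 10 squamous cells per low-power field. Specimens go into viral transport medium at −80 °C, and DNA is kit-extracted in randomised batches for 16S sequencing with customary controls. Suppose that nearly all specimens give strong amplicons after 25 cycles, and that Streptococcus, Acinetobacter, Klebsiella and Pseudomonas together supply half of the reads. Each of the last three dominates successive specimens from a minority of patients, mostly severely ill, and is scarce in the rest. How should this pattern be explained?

Sequencing of 16S amplicons reports each genus as a share of the bacterial DNA in a specimen. Purulent sputum with few squamous cells comes mainly from the inflamed lower airway and usually carries abundant bacteria, so an organism that overgrows there can take most of the reads.

Acinetobacter and Pseudomonas are also familiar reagent contaminants, which raises the question of whether the kit or transport medium supplied them. That would require very little specimen DNA, yet these samples amplify strongly after only 25 cycles. Reagent DNA would also appear broadly or follow extraction batches, whereas these genera recur in particular patients despite randomised extraction and are scarce in the others. Contamination does not explain the pattern.

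The explanation is real, patient-specific domination of the airway community. Streptococcus is expected to be common, since it includes both the pneumococcus and ordinary oral species. Acinetobacter, Klebsiella and Pseudomonas are opportunists that thrive in damaged airways, under antibiotic pressure and during intensive care, which fits their concentration in severely ill patients. Dominance on day 1 suggests that the patient arrived with the organism, while a later takeover suggests selection or acquisition in hospital. Culture and clinical findings distinguish infection from colonisation in each case.

The pooled half of the reads thus combines Streptococcus with heavy Gram-negative overgrowth in a sicker minority, and is best presented as the proportion of patients dominated by each genus.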